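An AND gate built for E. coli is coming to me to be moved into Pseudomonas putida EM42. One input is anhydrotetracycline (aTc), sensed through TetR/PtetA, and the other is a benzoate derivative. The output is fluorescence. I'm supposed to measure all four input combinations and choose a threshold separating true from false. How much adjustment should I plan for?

The usual first move is to choose a low-copy backbone and raise the threshold for extra leak. But at least one Tet cassette that switches in E. coli is virtually always on in EM42-derived cells, even at low copy. No threshold would rescue that input. Outcomes vary across labs, and some Tet designs remain inducible in P. putida.

I'll test my exact cassette and backbone driving GFP in both hosts, with and without aTc, subtracting empty-vector fluorescence. It goes into the gate only if EM42 is dark untreated and bright treated.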